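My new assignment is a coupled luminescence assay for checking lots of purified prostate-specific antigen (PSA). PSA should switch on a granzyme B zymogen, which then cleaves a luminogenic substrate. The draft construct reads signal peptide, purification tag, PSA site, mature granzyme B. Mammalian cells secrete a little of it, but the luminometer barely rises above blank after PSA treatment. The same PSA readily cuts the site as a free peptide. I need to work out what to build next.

I could shop for another site, but PSA already cuts this one. Poor secretion alongside poor activity points toward the scaffold. The draft lacks trypsinogen's acidic, enterokinase-cleavable segment. Although that segment is foreign to granzyme B, adding it can make the difference between no detectable activity and a usable enzyme. It might help folding or site presentation, but the mechanism is unknown.

1. I'll build signal peptide, acidic segment, PSA site, and mature granzyme B, in that order. This is the change that matters most. Cleavage must expose the exact mature N-terminus, removing everything upstream.
2. I'll move the tag to the C-terminus. That position suits trypsin, though I must check it here.
3. I'll make a matching construct without the segment and express the pair together, recording yield and activity per milligram separately. The evidence is thin, and for granzyme B it doesn't separate the segment's effect from tag position, so both get the same tag placement.
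4. I'll follow activation with and without PSA until it plateaus. Granzyme B may need about a day, whereas trypsin needs hours. I won't assume weak signal means self-digestion, since the activated enzyme can last for weeks.
5. I'll titrate substrate, fit Vmax and Km, and divide activated Vmax by untreated Vmax. A window of a few tens, with little shift in Km, would be reasonable. A colorimetric substrate will keep luciferase kinetics out of this check.
6. I'll confirm loss of the segment by immunoblot and locate the cut by N-terminal sequencing.
7. I'll challenge the zymogen with other proteases our lots might contain. Enterokinase can activate this design even more strongly than PSA, so I can't trust leftover site residues to keep it off.

Any lot containing enterokinase will need a different assay. I'll also keep serum out of the diluent, because its inhibitors can block PSA.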